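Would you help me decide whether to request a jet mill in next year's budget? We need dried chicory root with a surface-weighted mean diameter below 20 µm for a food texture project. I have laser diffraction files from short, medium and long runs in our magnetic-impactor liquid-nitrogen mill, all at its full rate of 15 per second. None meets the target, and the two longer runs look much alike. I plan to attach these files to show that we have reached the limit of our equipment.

Files like yours arise when the rate is fixed at maximum and only time is varied. Size levels off, and the plateau looks like the limit of the machine, although it may belong only to that setting. With a magnetic impactor, a moderate rate can give roughly half the diameter, a gain that longer full-speed runs may never deliver. Incomplete strokes at high rates are a possible but unproven cause. Check this before asking for money.

1. Weigh out your normal chicory load, chill it for 5 minutes, and grind at 10 per second for four 3-minute cycles, allowing 1 minute of cooling between them.
2. Do the same with new loads at 8, 12 and 15. Your purchase depends chiefly on this comparison. Avoid wider spacing near the best rate, or you could step over it.
3. From each file, calculate D[3,2] = 1/Σ(vᵢ/dᵢ): divide each bin's volume fraction by its diameter, add the results and take the reciprocal. Favor the smallest value, but also read D90, the 90th-percentile diameter, because coarse pieces affect texture.
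4. Using that rate, try four cycles at each length from 1 to 5 minutes, and keep the briefest that reaches the plateau. If you have no time for a series, four 4-minute cycles at 10 per second is a reasonable fallback, though it cannot establish the mill's limit.
5. Repeat the preferred rate and its nearest alternatives on independent loads. These settings have a slim evidence base, and chicory may differ. Compare rates again if you change material, fill or vial, and do not carry the numbers over to ball or rotor mills.
6. If your project tolerates darker powder with altered composition and solubility, try roasting the root first for 15 minutes at 180 °C. Going longer risks scorching and losing some of the benefit.

Request the jet mill if your best confirmed program still misses 20 µm.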